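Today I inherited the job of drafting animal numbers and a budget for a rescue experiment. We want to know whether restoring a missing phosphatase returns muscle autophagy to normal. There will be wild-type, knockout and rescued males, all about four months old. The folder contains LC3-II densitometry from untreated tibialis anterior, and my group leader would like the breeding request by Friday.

These numbers won't support a power calculation, since normal LC3-II levels could hide abnormal turnover. My endpoint should be mean normalized LC3-II after colchicine minus that after vehicle, compared through the genotype-by-colchicine interaction.

The whole budget then depends on whether our fed wild types accumulate LC3-II. That is the usual outcome, but labs disagree, and if ours don't, rescued mice could resemble controls whether or not the rescue worked. So my first request is a fed wild-type pilot, with intraperitoneal vehicle or 0.4 mg/kg colchicine at 0 and 24 hours and dissection at 48.

A convincing rise lets me plan six fed groups, sized from that variance. No rise, or a decision to study induced flux, means six more groups fasted during treatment. I'd need explicit approval and a closely watched pilot, with water throughout, to find the minimum fast that works. Those groups could demonstrate rescue of induced flux only.

I can't economize with a stronger dose, given that 0.6 mg/kg is potentially lethal. Friday's request will list the fasted groups as a contingency.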